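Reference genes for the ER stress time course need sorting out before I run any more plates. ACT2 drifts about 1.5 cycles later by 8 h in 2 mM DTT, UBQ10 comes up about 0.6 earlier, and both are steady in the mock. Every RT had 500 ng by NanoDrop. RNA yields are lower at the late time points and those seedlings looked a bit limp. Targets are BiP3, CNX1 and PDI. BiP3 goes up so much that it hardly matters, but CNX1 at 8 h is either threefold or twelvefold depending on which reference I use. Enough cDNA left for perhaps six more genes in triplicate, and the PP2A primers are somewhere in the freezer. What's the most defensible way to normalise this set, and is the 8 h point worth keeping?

I'd normalise to the geometric mean of three references validated on these samples, and keep 8 h provisionally. ACT2 and UBQ10 diverge by 2.1 cycles, which explains your fourfold discrepancy. ACT2 is probably falling with stress, making twelvefold an overestimate, but equal NanoDrop input doesn't prove UBQ10 is stable either.

Dig out the PP2A primers and add SAND, TIP41-like and UBC21. Check efficiencies and melt curves on spare cDNA, then run all four across treated and mock samples, keeping each gene on one plate if possible. That leaves two genes' worth for repeats. Choose the best three with geNorm or NormFinder before looking at the targets, and express induction against the time-matched mock. An M value below about 0.5 is good, and up to 1 is tolerable for samples this different.

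Meanwhile, run the late RNA on a gel or Bioanalyzer. If it's intact and the new references agree within about half a cycle, keep 8 h and mention the wilting, since general toxicity may contribute. If it's degraded or they still scatter, base your conclusions on the earlier points and repeat 8 h with 1 mM DTT, or 5 µg/ml tunicamycin to avoid DTT's broader redox effects.

Until then, describe CNX1 as induced, with the size depending on the reference.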